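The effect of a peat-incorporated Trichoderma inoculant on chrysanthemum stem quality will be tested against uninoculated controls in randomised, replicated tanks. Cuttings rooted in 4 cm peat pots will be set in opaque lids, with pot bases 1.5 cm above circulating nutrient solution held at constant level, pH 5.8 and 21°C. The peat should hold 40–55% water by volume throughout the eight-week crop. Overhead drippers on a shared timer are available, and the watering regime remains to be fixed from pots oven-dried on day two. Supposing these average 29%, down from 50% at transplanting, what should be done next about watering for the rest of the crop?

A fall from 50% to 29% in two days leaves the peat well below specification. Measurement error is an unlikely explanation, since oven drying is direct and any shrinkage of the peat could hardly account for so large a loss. The pots need water now, but the reading was probably taken before anything bridged the 1.5 cm gap. Will that remain so for eight weeks? Roots must cross to reach the solution, and surface tension can draw wet roots together into narrow channels. Capillary rise in spaces a fraction of a millimetre wide is several centimetres, enough to reach the peat. A shallow pot connected in this way would be under very little suction and could become much too wet.

Physics shows only that this is possible. How readily it happens is a matter of experimental evidence, and that is sparse: a bundle of three or so chrysanthemum roots can keep a pot at 70% or more without irrigation, though not every plant forms one. A common schedule therefore risks adding water to nearly saturated pots for the sake of dry ones, with consequences for both the inoculant and stem quality.

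Dripping will accordingly restore about 50% as a temporary measure. As roots cross, they will be inspected without lifting the pots and kept spread apart to discourage wicking. Spare pots from both treatments will then be oven-dried, grouped by whether roots are absent from the solution, separate or still bundled, and drippers will remain only on the groups that need them.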